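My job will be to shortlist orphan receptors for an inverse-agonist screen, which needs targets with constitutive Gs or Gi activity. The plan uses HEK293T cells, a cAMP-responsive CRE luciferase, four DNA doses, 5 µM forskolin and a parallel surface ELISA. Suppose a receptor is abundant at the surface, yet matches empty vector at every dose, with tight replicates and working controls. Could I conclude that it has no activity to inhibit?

Poor expression is what everyone would ask about, but the ELISA would dispose of that.

What bothers me is that I'd be judging two processes from one number. A combined measure mutes a change in one component whenever the others fail to follow, and can erase it if they go the other way. Biofilm assays have this trouble: dissolve the stain from the surface ring together with that from the bottom film, and a big response on the bottom barely registers.

My well combines Gs pushing cAMP up with Gi pulling it down. That is worse than a ring that merely dilutes, since a receptor using both could land exactly on the vector baseline. Would the titration rescue me? Not necessarily, because more receptor strengthens both sides. I could be throwing out a target with two activities to inhibit.

So all I could write is "no net change at 5 µM forskolin", with neither pathway excluded, regardless of reporter headroom. Before dropping anything, I'll calibrate forskolin in our cells and titrate receptor at roughly 0, 5 and 50 µM against matched vector. Weak background stimulation favors Gs and strong favors Gi, so a reversal would suggest both. I'll also use pertussis toxin at submaximal forskolin to see whether removing Gi uncovers a rise, and Gαs/olf knockout cells to see whether removing Gs uncovers a fall. Only if all that stays flat, with known Gs and Gi receptors behaving properly, will I strike the receptor off.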